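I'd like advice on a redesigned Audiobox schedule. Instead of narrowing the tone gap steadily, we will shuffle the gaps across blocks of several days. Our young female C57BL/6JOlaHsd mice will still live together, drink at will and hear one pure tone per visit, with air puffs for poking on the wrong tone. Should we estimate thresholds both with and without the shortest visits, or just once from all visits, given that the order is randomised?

Estimate them both ways. Shuffling deals with order, but a quick pokeless visit on the safe tone still counts as a false alarm in any block. Including such visits lowers d′ and raises the threshold relative to excluding brief ones, probably because the mouse often hasn't come to drink.

Here is what I would do.

1. Save the unpunished opening days and examine their duration distribution for a distinct cluster of quick, pokeless visits.
2. If you find one, choose the cutoff at its peak before scoring performance.
3. Apply it identically across blocks, tones and responses, removing visits that long or shorter. Check values just above and below it.
4. For every mouse, compare the quick pokeless share on each tone at each gap with those opening days. Similar shares support removal. More on the punished tone points to real hits being lost, while more on the safe tone points to real false alarms being hidden.

Some quick departures probably reflect avoidance, so the lower threshold needn't be the correct one. Give both sets of d′ values and thresholds, plus the removed share for each tone.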